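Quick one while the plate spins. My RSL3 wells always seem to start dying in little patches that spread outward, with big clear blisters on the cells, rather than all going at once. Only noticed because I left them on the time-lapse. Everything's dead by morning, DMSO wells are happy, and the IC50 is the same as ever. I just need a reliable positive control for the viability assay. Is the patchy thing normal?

Yes, that's normal for RSL3. Ferroptosis often starts in a few susceptible cells and spreads to their neighbors as lipid peroxidation propagates. The big clear blisters are typical too, and reflect the cells swelling before their membranes rupture.

With complete killing by morning, healthy DMSO wells and an unchanged IC50, you have a good positive control. Keep using a dose that reliably kills everything, usually around 5 to 10 times the IC50, and read at the same overnight endpoint, when the patchiness no longer matters. Keep seeding density consistent, since crowded cells can be more resistant, and use small frozen aliquots of the stock.

If you ever need to show that the death is ferroptotic, add a few wells with 1 µM ferrostatin-1 alongside the RSL3. Otherwise, carry on as you are.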